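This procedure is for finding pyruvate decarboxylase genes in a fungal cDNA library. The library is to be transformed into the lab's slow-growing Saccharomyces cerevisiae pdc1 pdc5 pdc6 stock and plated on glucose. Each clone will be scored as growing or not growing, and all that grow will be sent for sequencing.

A slow host can hide activity differences when genes are ranked by growth rate. This screen asks only whether growth returns, so the existing stock is adequate.

1. Plate empty-vector cells in parallel, because their failure to grow makes even slow rescue visible.
2. Include native PDC1, to show that the plates support rescue.
3. Incubate generously, so that late colonies are counted.
4. Recover each plasmid and retransform the same stock, to exclude chromosomal suppressors.
5. Sequence every insert that rescues again, since each one is a hit.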